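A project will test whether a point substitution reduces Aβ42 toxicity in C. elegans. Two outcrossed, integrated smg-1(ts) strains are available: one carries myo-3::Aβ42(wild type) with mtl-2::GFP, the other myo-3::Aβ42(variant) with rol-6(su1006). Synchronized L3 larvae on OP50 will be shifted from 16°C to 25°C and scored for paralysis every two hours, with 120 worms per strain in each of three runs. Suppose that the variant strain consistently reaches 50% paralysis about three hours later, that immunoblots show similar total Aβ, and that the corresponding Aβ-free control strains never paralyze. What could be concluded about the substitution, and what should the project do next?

A three-hour delay across three runs of 120 worms would be hard to attribute to sampling noise. But what differs between these strains? Besides the substitution, they have different integrated arrays and different markers, and only the variant animals are rollers.

That matters because the endpoint is movement. The rol-6(su1006) collagen twists the cuticle and the attached body wall muscles, changing how contraction becomes locomotion and how a weakening animal responds to a prod. Intestinal GFP has no comparable mechanical effect. Rolling could therefore shift either the onset of paralysis or the moment an observer calls it. I cannot infer the size or direction of that shift, but it would recur in every run, and the visible phenotype also prevents blind scoring.

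Do the Aβ-free controls answer this? They show that neither marker causes paralysis alone. Since they never reach the endpoint, they cannot show whether a marker changes its timing once Aβ is damaging muscle.

Similar immunoblots argue against a gross difference in expression, and outcrossing reduces concern about unlinked mutations. The shared smg-1 background, food and temperature shift make induction conditions an unlikely explanation. None of these separates the substitution from the marker or the insertion site, and more worms would only measure the same confounded difference more precisely.

The supportable conclusion would thus be that this variant strain is scored as paralyzed later at similar total Aβ. Reduced toxicity of the peptide would remain plausible but unestablished.

The project should next make the variant with mtl-2::GFP and compare it with wild-type Aβ42 carrying that same marker, using several independent lines with comparable Aβ levels and scoring them blind. If the delay persists across those lines, it can reasonably be credited to the substitution. If it disappears, the original difference most likely came from the marker or the particular integrant.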